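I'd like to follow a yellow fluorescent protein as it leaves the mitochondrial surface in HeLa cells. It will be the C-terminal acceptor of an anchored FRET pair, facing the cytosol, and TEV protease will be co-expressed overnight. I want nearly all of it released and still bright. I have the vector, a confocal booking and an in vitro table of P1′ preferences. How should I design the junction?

Your only design guide was compiled outside the setting where you'll use it. Such guides silently assume their original circumstances. Electrophysiologists meet this when adult landmarks put the depth at which brain waves change sign too shallow in young rats, whose synaptic currents are still developing.

Your table assumes an enzyme with ready access to its substrate. It would encourage you to attach the acceptor directly and start it with methionine for stability, and most of your protein would probably stay on the mitochondria.

Inside cells, even a canonical site can be largely uncut by morning when a folded domain follows immediately, probably because that domain is in the way. Methionine at P1′ can then all but eliminate cutting. Keep glycine, and put a charged spacer of about ten residues, such as a FLAG epitope, between site and acceptor. In HeLa reporters this gives nearly full cleavage and also preserves the freed acceptor. Since your anchor is a new context, titrate the protease and accept the design when a modest dose leaves almost no FRET and a whole-cell calibrated donor-to-acceptor ratio near one.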